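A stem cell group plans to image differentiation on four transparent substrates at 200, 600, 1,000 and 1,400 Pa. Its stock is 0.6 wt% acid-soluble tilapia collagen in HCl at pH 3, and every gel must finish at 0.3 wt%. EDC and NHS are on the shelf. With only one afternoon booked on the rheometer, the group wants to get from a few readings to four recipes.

A storage modulus, G′, reports how strongly a network resists shear elastically. Collagen can build that network through fibrils or covalent links. Direct crosslinking without neutralizing buffer suppresses fibrils, leaving a clear gel governed by the links.

EDC activates carboxyl groups to react with amines, while NHS converts the short-lived intermediate into a more durable ester. Both affect G′, so their ratio must be fixed before dose can predict stiffness. **Choose a molar NHS:EDC ratio of 0.1.** At the familiar 0.5 or 1, linearity is lost and sparse interpolation becomes unreliable. Without NHS, even 100 mM EDC gives only around 500 Pa.

The dose has bounds too. Around 10 mM EDC, there are too few links for a stable gel. From 22 to 100 mM, G′ climbs steadily, and beyond that it flattens without falling. Because the climb slows above about 50 mM, calibration needs three points.

1. Prepare aqueous solutions containing 44, 100 and 200 mM EDC with 4.4, 10 and 20 mM NHS, respectively, and identical NaCl.
2. Chill them and the collagen on ice. Combine equal volumes, giving 22, 50 and 100 mM EDC, and shake about 20 times.
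3. Spin for one minute at 1,000 rpm and 4 °C, return to ice, and promptly pour 2 mL per 35 mm dish.
4. Leave overnight at 25 °C, then wash six times in PBS for 40 minutes each.
5. After 24 hours, measure between parallel plates at 37 °C. Confirm that G′ exceeds the loss modulus across the frequency sweep.
6. For target G, take the neighboring doses C₁ and C₂ and their moduli G₁ and G₂. Calculate C = C₁ + (G − G₁)(C₂ − C₁)/(G₂ − G₁), and set NHS to C/10.

If the calibration lands near the expected 150, 780 and 1,500 Pa, the targets require roughly 24, 42, 65 and 93 mM EDC. Those expectations derive from one collagen source, so the group's own readings take precedence. Coat with vitronectin before seeding.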